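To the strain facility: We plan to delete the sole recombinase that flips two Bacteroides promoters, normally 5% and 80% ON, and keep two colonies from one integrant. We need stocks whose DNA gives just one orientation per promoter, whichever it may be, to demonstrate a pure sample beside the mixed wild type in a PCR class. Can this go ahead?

Reply: Your request involves fixing cells in place when their states are unevenly distributed, which tends to return the majority state over and over. That becomes a problem when someone needs a minority state. People who want every combination often have to restore the recombinase on a replicating plasmid, which can remove the bias, and then cure it.

Your two colonies may well match, most likely with the first promoter OFF and the second ON. However, any locked combination gives the single orientations that your class needs, so the skew costs you nothing. We'll make the deletion as described, restreak both colonies, confirm them by PCR and send you the stocks.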